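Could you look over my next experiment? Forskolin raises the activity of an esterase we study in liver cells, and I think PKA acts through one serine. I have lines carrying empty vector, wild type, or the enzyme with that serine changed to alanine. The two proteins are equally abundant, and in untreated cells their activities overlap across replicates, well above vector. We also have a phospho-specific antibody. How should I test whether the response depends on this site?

Most people would first compare the alanine mutant with wild type, with and without forskolin, and that is what you should do. Alanine misleads when it inactivates the enzyme, as it reportedly does at Ser-505 of phospholipase D1, because a dead enzyme cannot respond to anything. Glutamine is worth trying in such cases. Your mutant already matches wild type at rest and at equal expression, so you need no other replacement.

Treat all three lines with vehicle or forskolin in parallel, and repeat on independent days. Subtract the vector activity for each treatment, since the endogenous esterase may respond too. Report absolute activities alongside fold changes, and test whether the rise differs between mutant and wild type.

In the same lysates, blot a known PKA substrate to confirm that the kinase was activated in every line. Use your antibody to check that phosphorylation rises on wild type and is lost from the mutant. If those checks pass and the mutant's response shrinks or disappears, you have good support for activation through this serine.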